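**Handout: when more effort doesn't help**

A genome assembler would naturally assume that deeper sequencing will restore missing genes. Yet bacterial transfer RNA genes cluster in repeats longer than a short read, and these drop out however many reads are added. Longer reads recover them.

Someone selecting RNA switches might likewise try extra rounds of capture on a complementary strand. But an RNA that hides its docking sequence is washed away each round. Selection on a column carrying the target chemical can retain it. In both cases, repetition preserves the bias, and a different route escapes it.

**Exercise**

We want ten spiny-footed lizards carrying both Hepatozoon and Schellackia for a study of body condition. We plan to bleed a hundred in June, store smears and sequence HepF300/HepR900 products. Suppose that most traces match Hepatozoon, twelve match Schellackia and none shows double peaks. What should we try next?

**Solution**

Every animal would have passed through the same selective step, so catching more is like adding reads or rounds. Here that step is PCR. Despite being designed for Hepatozoon, these primers favour eimeriorinids such as Schellackia when both are present, and the trace can show no hint of a mixture. We could wrongly declare co-infection rare while holding the very animals we need.

Return to the twelve, whose Hepatozoon status is unknown. With Hepatozoon so common, many may carry it. Search their smears for gamonts and test their extracts with the hemogregarine-specific HEMO pair, sequencing any product. Alternatively, use melt-curve qPCR and look for a second peak about 1–2.5°C above Hepatozoon's, calibrated with controls and verified by sequencing. Enrol each animal with both parasites confirmed.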